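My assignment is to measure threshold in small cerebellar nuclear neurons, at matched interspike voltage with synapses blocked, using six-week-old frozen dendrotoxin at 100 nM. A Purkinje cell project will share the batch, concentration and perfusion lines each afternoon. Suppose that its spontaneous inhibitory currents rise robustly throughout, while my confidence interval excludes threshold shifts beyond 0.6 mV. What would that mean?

I'd be drawing a negative conclusion from something kept a long while, and stored molecules don't always stay intact. Dendrotoxin may fade within weeks in the freezer, though why is unknown. Past about four weeks, a null might just reflect poor block.

That explanation needs inactive toxin in the bath. The Purkinje response, however, is an established sign of activity, obtained on the same days through the same lines. It outweighs any age rule.

I would therefore keep the stock and accept the result. With voltage matched, I'd have resolved the 1.5 to 4 mV drop seen in large neurons, so I'd report little contribution of dendrotoxin-sensitive channels to these cells' threshold.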